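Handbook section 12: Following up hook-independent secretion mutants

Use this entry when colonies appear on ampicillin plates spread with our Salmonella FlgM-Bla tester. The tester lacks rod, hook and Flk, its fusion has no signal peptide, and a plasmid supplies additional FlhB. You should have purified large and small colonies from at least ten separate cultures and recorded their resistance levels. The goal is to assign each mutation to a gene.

1. Remove fliP from each isolate and repeat the resistance test. This is the decisive step, because growth alone does not establish flagellar secretion. Extra FlhB conceals the usual mutants, leaving perhaps half the survivors as Sec artifacts. Record your own fraction, since this figure is poorly established.

2. Sequence secY in strains that still grow. Its prl alleles export proteins lacking signal peptides, so a normal reporter sequence gives no reassurance. Also exclude deletions that give the reporter FlgA's signal peptide.

3. Sequence fliQ, fliP and fliR in the other original isolates. Partial pore defects allow switching with no structure present, probably because FliK lingers near FlhB.

4. Test a fliK deletion and restored flk individually. Either should abolish late export caused by a pore defect.

5. Measure FlgE-Bla and FliK-Bla ampicillin MICs in rodless strains. Faulty pores usually, but not always, lower them.

6. Complement any recurring allele. If it is recessive, select again with that gene also covered, so rarer classes can emerge.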